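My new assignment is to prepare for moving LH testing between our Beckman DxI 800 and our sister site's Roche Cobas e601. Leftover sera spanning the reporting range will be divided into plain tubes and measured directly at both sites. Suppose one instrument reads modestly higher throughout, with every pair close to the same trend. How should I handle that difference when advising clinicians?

These two instruments remind me of a specific problem. After treatment in Scantibodies heterophile blocking tubes, some sera from children with clinically puzzling LH read far too high on the DxI, while hardly changing on the Cobas. The effect is patchy: most samples move little and a few jump tenfold or more. If I were evaluating blocked results, I would need treated and untreated portions on both machines.

My aliquots go into plain tubes and straight to measurement, so there is no blocker to create that rise. The supposed pattern is also a small shift shared by all samples. Assays with different antibodies and calibration commonly differ in this way, and such an offset does not itself indicate interference. This is an ordinary method comparison.

First, I will agree the allowable difference with the endocrinologists, particularly at the low concentrations used in assessing puberty. I will confirm acceptable quality control at both sites, match storage conditions and spread the measurements over several days.

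Next, I will plot the paired results and their differences against concentration. Looking at individual pairs is part of any sound comparison, since an average can conceal large disagreements. With all pairs following one trend, as supposed here, no specimen needs a separate investigation.

Then I will fit a Passing–Bablok or suitably weighted Deming regression, new = a + b × old, with confidence intervals. At each clinical decision concentration X, the estimated bias is a + (b − 1)X. I will compare that with the agreed allowance.

Finally, I will verify the reference intervals for the incoming method, review any assay-specific cutoffs, and tell clinicians the changeover date and expected shift. Patients under serial monitoring can have a fresh baseline if the shift matters to their care.

I will document the difference as method bias and proceed with the transfer using the verified intervals.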